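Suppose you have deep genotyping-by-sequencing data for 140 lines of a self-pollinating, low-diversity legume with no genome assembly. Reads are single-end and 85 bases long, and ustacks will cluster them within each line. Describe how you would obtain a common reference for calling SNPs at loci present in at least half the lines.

Model answer: The task requires separate lists to be combined and then filtered by how often each entry occurs. Mistakes in combining are hard to see, because a common entry that is poorly matched looks rare and gets removed.

The customary tool, cstacks, can lose most shared tags unannounced, particularly at high coverage, possibly through accumulated sequencing errors. In this legume, the resulting shortage of SNPs would easily be put down to low diversity.

I would name each consensus sequence uniquely by line, pool them in a FASTQ file with constant high qualities, and run ustacks again with `-m 1 -M 1`. I would retain clusters containing at least 70 distinct lines, checking against cstacks because the benefit differs among datasets. Last, before aligning reads, I would use blastn to keep one tag per group with at least 98% identity, since reads split between allelic references reveal no SNP.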